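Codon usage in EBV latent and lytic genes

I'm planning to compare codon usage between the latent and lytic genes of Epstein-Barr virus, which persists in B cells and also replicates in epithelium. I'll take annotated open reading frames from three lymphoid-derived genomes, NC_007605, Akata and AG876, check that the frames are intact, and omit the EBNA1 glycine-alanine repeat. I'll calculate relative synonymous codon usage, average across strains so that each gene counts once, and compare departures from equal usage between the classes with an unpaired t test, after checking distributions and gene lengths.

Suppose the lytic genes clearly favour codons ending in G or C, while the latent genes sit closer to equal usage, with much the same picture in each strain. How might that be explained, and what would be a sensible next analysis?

Let's start with what codon usage statistics assume. They work best on long, nonrepetitive coding sequences, and EBV has repeats beyond the one we removed, notably in EBNA-LP, EBNA2, the EBNA3 genes and LMP1. These could skew individual genes, but to create the class difference they would have to dominate most of the latent set. Substantial unique sequence remains in most, so we would expect the contrast to survive masking them.

Could lymphoid sources mislead us? Epithelial isolates would need different synonymous codons at a great many sites. Yet the same virus moves between both cell types, and most genes differ between strains by roughly a percent or two at most. Agreement across our genomes, including type 2 AG876, makes this an unlikely concern.

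We should also remember that equal usage is only a reference point. EBV is about 60% GC, so GC-ending codons can be favoured without translational selection, and the latent genes may be the unusual class.

We can therefore accept the difference as real. The likeliest explanation is differing nucleotide composition, shaped by regional mutation, CpG loss through methylation, and constraints on spliced latent transcripts. Selection for efficient lytic expression or restrained latent antigen production is possible, but not demonstrated. Next we should plot each gene's effective number of codons against third-position GC, with repeats masked, and compare against neighbouring noncoding sequence and shuffles preserving protein sequence and dinucleotide content. If composition explains the gap, translational selection is unnecessary. If a difference remains, we can test it against expression levels and host tRNA abundance.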